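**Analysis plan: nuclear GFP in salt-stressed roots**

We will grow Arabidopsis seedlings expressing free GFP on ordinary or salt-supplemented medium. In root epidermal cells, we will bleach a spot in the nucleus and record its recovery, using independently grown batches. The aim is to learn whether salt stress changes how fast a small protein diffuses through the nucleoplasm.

Diffusion coefficients (D) will come from a simulation of our real bleach timing within each group's nuclear outlines. The standard one-component formula omits movement during bleaching. For EYFP in feline kidney cells, it can show a gap of about 1.5-fold between curves that are also reproduced by one fast D, with a few percent of slow molecules in one group. Roots may behave similarly, and findings on slow molecules vary among laboratories, so both groups will be checked.

1. We will fit one component and examine early and late residuals in every batch.
2. Purified GFP in viscous solution will serve as the control. Any misfit there will send us back to the imaging or model.
3. A recurring misfit confined to nuclei will prompt a two-component fit, initialised at 96% with 50 µm²/s and 4% with 1 µm²/s. It will be retained only if the misfit vanishes.

Because general hindrance can imitate two pools, we will treat the parameters as curve descriptors. We will compare fast D and slow fraction separately where two components are retained, and a single D otherwise.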